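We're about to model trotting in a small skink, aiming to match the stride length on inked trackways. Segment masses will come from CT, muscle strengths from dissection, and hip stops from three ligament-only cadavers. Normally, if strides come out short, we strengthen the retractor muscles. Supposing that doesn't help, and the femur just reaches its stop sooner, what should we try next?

Look at the constraint, which treats the extremes of a few dissected specimens as fixed for every living animal. Extremes gathered that way can understate real capacity, and no tuning elsewhere recovers a movement that has been forbidden.

Your stop may be clipping the backswing, leading you to credit the missing distance to trunk bending.

That's unproven in skinks. However, salamanders can walk about 20° beyond cadaver hip extension, with cadavers differing by over 40°. The support is thin and the reason unknown, but such measurements aren't a guaranteed maximum.

Restore the measured muscle strengths and widen the stops in steps, guided by the spread among your specimens, while prohibiting bone overlap and dislocation. If the stops are responsible, strides should lengthen. Report results under both original and widened limits, then check the new poses against X-ray video of live skinks trotting.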